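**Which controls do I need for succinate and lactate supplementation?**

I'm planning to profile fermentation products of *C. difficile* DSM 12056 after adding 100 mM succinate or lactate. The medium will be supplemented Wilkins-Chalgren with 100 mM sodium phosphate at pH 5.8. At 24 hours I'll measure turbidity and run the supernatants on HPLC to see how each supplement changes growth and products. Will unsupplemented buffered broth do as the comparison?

**Best answer:** It won't be enough. Under your conditions, neither 100 mM phosphate nor 100 mM succinate lowers turbidity alone, but expect to lose about three quarters with both. Your control would look healthy, and you would credit succinate with the product profile of a stunted culture. Phosphate is associated with lower turbidity in lactate cultures too.

Sort out growth before booking the HPLC.

1. Most importantly, prepare 0, 10, 50 and 100 mM phosphate, each with no supplement, with succinate and with lactate. Adjust everything to pH 5.8 after the additions, and inoculate replicates equally.
2. Measure pH at the start and at 24 hours. The lightly buffered tubes can drift and become the misleading ones.
3. Include tubes, with and without each acid, in which NaCl replaces the 100 mM phosphate at equal ionic strength. Calculate I = ½Σcz², where c is each ion's concentration and z its charge. You need roughly 120 mM NaCl. Don't just equalize sodium, because doubly charged succinate and hydrogen phosphate count disproportionately.
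4. Divide each supplemented culture's blank-corrected turbidity by that of the unsupplemented culture at the same buffer or salt level. A ratio that changes across the phosphate series exposes an interaction.

Ionic strength might be the cause, but it hasn't been disentangled from sodium load, osmotic stress, actual pH or something particular to phosphate.

If full-strength buffer allows normal growth and leaves an acid's ratio unchanged, keep it for that acid. Where the ratio moves, as you should expect for succinate, first rule out pH differences. Then try the lowest buffer concentration that holds pH within about 0.2–0.3 units. It remains an open question whether 10–50 mM will suffice, so confirm both steady pH and loss of the shift. If the shift survives in the weaker buffer and in NaCl matched to it, cut total salt. If it survives only in buffer, switch buffers. Collect your supernatants from the medium that passes.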